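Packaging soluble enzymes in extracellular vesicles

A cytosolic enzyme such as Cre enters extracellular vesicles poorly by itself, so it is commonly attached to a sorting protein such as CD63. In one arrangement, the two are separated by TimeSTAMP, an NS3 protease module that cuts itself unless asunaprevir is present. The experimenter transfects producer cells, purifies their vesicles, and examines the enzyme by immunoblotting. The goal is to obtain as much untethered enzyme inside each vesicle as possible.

The amount released is decided during production, and the producer cells should receive no asunaprevir. Although early cutting might be expected to prevent loading, the reaction is apparently slow enough that part of the fusion is packaged beforehand. Blocking it yields vesicles full of intact fusion, which neither washing nor days at room or body temperature will usefully convert.

Isolate vesicles around 48 hours after transfection, then use or freeze them. Immunoblot cell lysates and equal numbers of particles, with unanchored enzyme and a preparation made in 3 µM inhibitor as controls. For Cre, the free and fused forms migrate near 38 and 100 kDa. The cleaved fraction is free/(free + fusion). Free signal per particle is the better selection criterion, because a highly cleaved preparation may contain little enzyme.

Improvement requires a fresh batch. A good alternative linker is the Synechocystis DnaB mini-intein, with C1A to prevent N-terminal cleavage and S155D to favor release.

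Experience is limited to one anchor and cargo. Test any new construct for further cleavage over 24 hours at 37 °C.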